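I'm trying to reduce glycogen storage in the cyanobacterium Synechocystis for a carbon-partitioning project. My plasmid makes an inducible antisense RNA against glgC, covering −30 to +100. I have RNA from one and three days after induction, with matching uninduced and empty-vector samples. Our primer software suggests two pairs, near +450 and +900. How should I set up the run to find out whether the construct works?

Order another pair as your main assay, with the forward primer around +25 and the reverse around +175. Antisense can deplete its binding site while sparing the rest of the message, so both suggested pairs could show no change despite good silencing. Crossing the boundary tests that site, and the outside primer keeps the antisense and plasmid from amplifying.

The evidence comes from other bacteria and is inconsistent, so run your downstream pairs alongside to see what Synechocystis does. Include any cotranscribed later genes, and detect the antisense with a transcribed-vector primer and an insert primer.

Use DNase-treated RNA and random priming. For each amplicon and day, report 2^(−ΔΔCt), where ΔΔCt is induced minus uninduced reference-corrected Ct.

The main pair should ignore chromosome-free plasmid and show no inducer response in empty-vector cells. To test for assay interference, reverse-transcribe an equal blend of induced and uninduced RNA, which should give their linear mean.

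A drop confined to the boundary indicates local loss. If nothing drops despite antisense expression, measure GlgC protein or activity before giving up.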